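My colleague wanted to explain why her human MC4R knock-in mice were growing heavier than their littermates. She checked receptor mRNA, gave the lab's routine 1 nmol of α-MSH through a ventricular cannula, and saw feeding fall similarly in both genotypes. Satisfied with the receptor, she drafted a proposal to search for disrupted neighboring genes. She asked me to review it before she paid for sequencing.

Feeding data like these arise from a saturating response, and routine doses are picked to land near its top. A receptor that responds poorly to the brain's own α-MSH can still respond fully to a large injection. Her experiment therefore leaves the simplest explanation for the weight gain open.

Suppose response = maximum × dose/(dose + ED50), with ED50 the half-maximal dose. A k-fold loss of potency produces the widest gap at √k times the wild-type ED50. For a tenfold loss, the calculated gap is about half the maximum there, but only about 5% at fifty times that dose.

I recommended the following work before any sequencing.

1. Keep α-MSH as the agonist, since mice produce it.
2. Compare mouse and human receptor concentration-response curves in cells at equal expression, preferably by direct G protein activation. Check any tags separately, as they may affect function.
3. Step the dose down three- to fivefold at a time in wild-type littermates to identify the smallest that works consistently. Everything else depends on this choice.
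4. Give both genotypes vehicle, that dose and five times as much. Begin with 40 and 200 pmol, using 2 µL at 20 and 100 pmol/µL. The evidence behind these amounts is slim, so adjust them to the pilot.
5. Inject two hours before lights-out, collect five-hour intake, normalize to each animal's baseline and test the genotype-by-dose interaction.
6. Increase the low dose if littermates ignore it. Decrease it if both genotypes respond maximally throughout. If knock-ins fail at both doses, use a potent synthetic agonist and examine trafficking.

If the knock-ins fall short at the low dose and catch up at the high one, reduced receptor sensitivity becomes the leading explanation for their weight. If they match littermates at a clearly submaximal dose, she has much better grounds for looking at other genes.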